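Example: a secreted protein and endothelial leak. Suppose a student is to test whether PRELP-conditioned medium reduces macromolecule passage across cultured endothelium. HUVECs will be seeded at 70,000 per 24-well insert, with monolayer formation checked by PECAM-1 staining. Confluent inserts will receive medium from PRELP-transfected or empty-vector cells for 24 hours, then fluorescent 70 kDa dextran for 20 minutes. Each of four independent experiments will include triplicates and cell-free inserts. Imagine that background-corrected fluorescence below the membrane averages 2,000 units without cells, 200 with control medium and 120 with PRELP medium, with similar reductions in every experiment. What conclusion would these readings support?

The readings would support the conclusion that PRELP-conditioned medium tightens the endothelial barrier, reducing passage of 70 kDa dextran by about 40% relative to control medium.

Control monolayers pass only 10% as much dextran as cell-free inserts (200 versus 2,000 units), so the cells form a functioning barrier. With PRELP medium, passage falls to 6%. The empty-vector medium accounts for the general effects of transfection and conditioning, and the similar reduction in four independent experiments makes a few unusually tight inserts an unlikely explanation.

The student might wonder whether HUVECs make their own PRELP. If they do, both groups start with the same supply, and the comparison still measures the effect of the added medium. Endogenous protein would matter if it already saturated the response, but that would tend to erase the difference, and here there is a consistent one. At most, it would make the experiment understate what PRELP can do.

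In this culture model, therefore, 24 hours in PRELP-conditioned medium makes the endothelium less leaky to macromolecules.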